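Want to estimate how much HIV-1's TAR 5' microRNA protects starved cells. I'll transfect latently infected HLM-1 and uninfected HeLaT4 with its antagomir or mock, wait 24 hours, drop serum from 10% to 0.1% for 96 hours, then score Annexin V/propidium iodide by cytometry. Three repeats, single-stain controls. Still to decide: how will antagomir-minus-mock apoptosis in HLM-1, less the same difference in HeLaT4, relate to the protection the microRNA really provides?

Let's imagine that we got the wrong number despite clean controls, and work backwards. Could the antagomir simply have killed cells or disturbed their cycle? Mock transfection wouldn't reveal that, but HeLaT4 receives the same oligonucleotide without having its target, so shared toxicity subtracts out. To fake a large effect, the reagent would have to be much more toxic in HLM-1. Both lines are HeLa derivatives, so that is unlikely if uptake is similar and the HeLaT4 difference is small. We would trust the subtraction less if HeLaT4 were already mostly dead, leaving no room to show toxicity.

Now suppose that we found too little protection. None of our controls shows that the microRNA was actually blocked, and we are relying on one transfection for 120 hours. Stabilised antagomirs can last for days, and low serum slows their dilution by division, so complete failure is unlikely. Partial inhibition is quite likely, though. As a rough illustration, if true protection is 30 percentage points and we fully block it in 70% of cells, we measure 21. The shortfall doesn't cancel, because HeLaT4 has no microRNA to block.

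We could also lose the signal at harvest. Dying HeLa cells detach, and discarding the medium would remove the very cells we want while leaving the staining controls perfect. We avoid that by pooling floating and attached cells and counting both early and late Annexin-positive populations.

So we can keep the design and read the double difference as the protection removed by the antagomir, in percentage points. It should have the right sign and will probably somewhat underestimate the full protection, although it is not a strict lower bound. A clear positive value supports protection, whereas a value near zero needs evidence of inhibition, such as derepression of a target reporter, before we call the microRNA unimportant.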